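Staining brain immune cells for tau protein is supposed to tell us which antibodies help them take it up. But the brightest cells can belong to the antibodies that clear it worst. Useful antibodies probably speed its destruction inside the cell, so ranking by brightness can put the candidates backwards.

Now think of a plant biologist checking whether a tagged protein enters peroxisomes. The purified organelles contain barely any, although the RNA that it carries has arrived in quantity. Possibly the protein is degraded or sent out again. Both investigators want to know about traffic, and both have measured only what remains.

Keep them in mind as you judge this plan.

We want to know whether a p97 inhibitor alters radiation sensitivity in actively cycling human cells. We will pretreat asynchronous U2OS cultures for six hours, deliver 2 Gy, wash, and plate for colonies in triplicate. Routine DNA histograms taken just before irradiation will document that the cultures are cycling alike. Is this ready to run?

Notice that a census is again standing in for a journey. Reduce arrivals and departures equally, and the census never changes. Starting replication is our uptake or import, and finishing it is our disposal. So matching histograms could persuade us that we had irradiated two cycling cultures, and we would overlook arrest as an explanation for any difference in survival.

Indeed, six hours of p97 inhibition appears to bring every phase nearly to a standstill while preserving the profile. We need something traceable, like that RNA cargo. In parallel, unirradiated dishes, give 10 µM EdU for 20–30 minutes before the drug. Wash, treat, and harvest at zero, three and six hours, and when vehicle cells finish S phase. Compare the DNA gained by labelled cells, and if the treated cohort trails, drop the claim that the cultures were cycling alike.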